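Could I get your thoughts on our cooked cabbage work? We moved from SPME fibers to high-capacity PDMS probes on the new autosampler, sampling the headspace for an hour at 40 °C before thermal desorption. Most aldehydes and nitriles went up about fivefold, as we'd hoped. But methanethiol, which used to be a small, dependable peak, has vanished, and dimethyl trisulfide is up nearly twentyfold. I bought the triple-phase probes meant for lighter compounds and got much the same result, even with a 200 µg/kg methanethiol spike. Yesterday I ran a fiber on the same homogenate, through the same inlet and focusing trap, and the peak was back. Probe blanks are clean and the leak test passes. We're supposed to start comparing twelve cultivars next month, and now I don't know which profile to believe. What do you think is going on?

Most likely, methanethiol is oxidizing on the probes or during their desorption, and some ends up as dimethyl trisulfide. Steel-cored probes can miss it even with carbon-containing coatings, so the shafts are my first suspect, though their role is unproven. Poor retention on PDMS may contribute, but explains neither the triple-phase result nor the disproportionate trisulfide rise. Your fiber run largely clears the shared inlet and trap.

Alternatively, methanethiol is lost during probe washing, drying or purging, while trisulfide forms separately during the hour's incubation or from cabbage splashes heated on the probe.

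Run fresh methanethiol alone in deoxygenated buffer by both fiber and probe, with matched incubation and trap settings. More dimethyl disulfide or trisulfide relative to an internal standard on the probe indicates conversion. Loss without products suggests purging or adsorption. Also compare your existing spiked and unspiked runs, since trisulfide formation may need hydrogen sulfide from the cabbage.

For conversion, try inert-coated probes, nitrogen-flushed vials and desorption around 180 to 200 °C, checking carryover. For losses, minimize washing and purging, and try 20 minutes of sampling, well clear of the homogenate.

Also try a thin-film SPME device for surface area plus one glass-jacketed PDMS stir bar for capacity. Suspend both above unstirred homogenate for 150 minutes at 40 °C, then desorb them together. This can capture methanethiol and polysulfides at low µg/kg levels, but performance varies between labs, so check with a 10 µg/kg methanethiol spike in cabbage.

For now, trust the fiber more for sulfur, although Carboxen fibers also oxidize thiols. If a week's testing doesn't fix it, compare the cultivars using probes for aldehydes and nitriles, and static headspace onto the trap for sulfur, keeping the time from cooking to sampling constant.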